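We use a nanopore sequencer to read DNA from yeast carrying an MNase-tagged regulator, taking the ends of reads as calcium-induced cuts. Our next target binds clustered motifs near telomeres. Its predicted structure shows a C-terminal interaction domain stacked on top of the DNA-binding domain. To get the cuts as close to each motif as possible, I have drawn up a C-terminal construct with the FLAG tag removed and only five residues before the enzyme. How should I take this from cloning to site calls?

**Best answer:** Put the FLAG tag back before you clone anything. The enzyme starts from the protein's terminus, and yours may be held well above the DNA. Five residues could leave you with no cleavage, whichever sequencer you use. Where a terminus is a long flexible tail, shortening tends to change little, so it is an unreliable route to precision in either case.

1. Use the established linker of about 33 residues, triple FLAG and cloning residues included, followed by mature MNase (residues 83–231). All of that linker supplies reach.
2. Inspect the stretch between the binding domain and the N terminus too. Tagging that end is the more promising way to get a different pattern. Build the five-residue version only as a companion to the long one.
3. Check calcium-dependent digestion on a gel before making derivative strains. An abundant factor should smear genomic DNA by about 2.5 minutes, when free nuclear MNase barely does. Healthy growth and a full-length protein cannot establish that the enzyme reaches DNA.
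4. Collect samples between 10 and 60 seconds, and pick the best signal over background at known sites. That is usually 30–40 seconds for abundant proteins. Minutes of digestion add background and weak-motif sites.
5. At each base, calculate end count × genome size ÷ mapped fragments. Subtract the same quantity for free MNase, prepared and sequenced identically.
6. Average the result over strong, isolated motifs, all oriented alike. One site may be cut on one flank, on both, or also between the halves of a bipartite motif, giving three peaks. Interpret your clusters with that profile and with mutations of individual motifs.

The linker evidence is limited to a few yeast factors, and poor reach is a likely explanation that has not been proved. Some proteins tolerate short linkers, so regard 33 residues as a dependable starting point.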